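**Seeing which p53 oligomers carry DNA on an SDS gel**

After mild glutaraldehyde fixation, a short DNA duplex bound to p53 runs with the protein through cold SDS-PAGE. Labelled DNA appears at the single, double and triple tetramer bands. Because glutaraldehyde reacts poorly with duplex DNA, it is natural to expect SDS to release all the probe. That assumption dismisses a gel that shows both the apparent size of each fixed assembly and the DNA it retains.

Fixation may attach the DNA to the protein or trap it inside. Alternatively, cross-linked p53 may stay folded enough in cold SDS to bind DNA reversibly. As precautions in either case, keep the gel cold, keep time in SDS constant, and avoid heating samples.

For p53, use this recipe, which works but has not been compared directly with conventional gel shifts. Mix up to 2.5 µg p53 with up to 250 ng infrared-labelled 20 bp duplex in 50 µl. Incubate for 5 minutes on ice and 15 minutes at 25°C. Fix with 5 µl fresh 0.25% glutaraldehyde for 20 minutes at 25°C. Run a 4–12% MOPS SDS gel at 4°C and 150 V for about 3.5 hours. Scan the dye, then stain for protein.

Judge binding from the dye, because fixed p53 forms higher bands even without DNA. Nonspecific DNA also labels the single tetramer and, weakly, the double, so judge specificity by competition between differently labelled specific and nonspecific duplexes.

Retention is established for short duplexes with purified human and mouse p53, either full-length or lacking the last 30 residues.

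For another protein or probe type, check retention first. Run the fixed binding reaction beside three fixed controls: probe alone, protein alone, and a non-binding protein with probe. Scan, then stain for protein. If oligomers are missing, adjust the fixation. If they carry more dye than the controls, use the method, although this does not reveal what holds the DNA. If they do not, switch to a native gel shift, because the DNA may have escaped or never bound.

An ordinary noncovalent complex, unfixed and boiled in SDS, still releases its probe. For affinities or dissociation rates, use an unfixed assay, because fixation disturbs equilibrium and the fraction retained is unknown. To show binding alone, a well-resolved native gel shift is enough. To see which p53 oligomers carry DNA, fix mildly and run the cold SDS gel.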